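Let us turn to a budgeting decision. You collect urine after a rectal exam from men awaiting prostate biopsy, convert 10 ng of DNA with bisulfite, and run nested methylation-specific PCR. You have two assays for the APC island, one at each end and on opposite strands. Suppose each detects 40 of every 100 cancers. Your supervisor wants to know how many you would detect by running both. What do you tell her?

Forty is tempting, because methylation usually spans the island. But fragmentation and conversion give these assays separate templates, and tumor copies are scarce even after the exam, so they often catch different men. Start from independence: 40 + 40 − (40 × 40)/100 = 64. Keep about 70% of the gain over the better assay, allowing for shared tumor shedding, and tell her about 57 will be positive by either. Repeat the calculation for controls, because false positives accumulate too. That 70% rests on thin evidence, so check it in real urine.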